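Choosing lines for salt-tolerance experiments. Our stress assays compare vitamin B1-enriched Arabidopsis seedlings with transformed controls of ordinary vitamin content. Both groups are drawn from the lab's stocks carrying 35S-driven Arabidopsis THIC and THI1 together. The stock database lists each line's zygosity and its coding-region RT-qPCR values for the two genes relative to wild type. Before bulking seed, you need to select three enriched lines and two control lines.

The customary choice is to call the highest expressers enriched and use lines with wild-type values as controls. That can put thiamin-rich plants in both groups and hide a real effect on salt tolerance. The database values combine native and transgenic RNA, and both genes can read normal in seedlings whose free thiamin is up more than tenfold. The native copies appear to be repressed, THIC through its riboswitch and THI1, which has none, by an unknown route.

1. Keep lines with normal totals as candidates for either group, because their vitamin content is still unknown.
2. Collect RNA and metabolite samples from the same plates at a fixed hour, so that daily rhythms and growth conditions do not distort comparisons.
3. Assay a construct-specific transcribed region for each gene alongside the total. This reveals transgene activity regardless of native expression, provided wild type gives no signal.
4. Express totals relative to wild type, and transgene signals relative to a weak, verified overexpressor. Never subtract them, as their scales differ.
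5. Measure free thiamin, thiamin monophosphate (TMP), thiamin pyrophosphate (TPP) and the precursors HMP and HET by LC–MS/MS. This step matters most, because some expressing lines gain little vitamin. Plentiful HET with scarce HMP suggests a pyrimidine shortage.
6. Treat half of each extract with phosphatase. The increase gives the phosphorylated pools. As a recovery check, treated thiamin should equal untreated thiamin + TMP + TPP in moles, which is total B1.
7. Record free thiamin and total B1 separately. Free thiamin starts at only a few percent of the total, and falling TPP can cancel its gain.
8. Choose enriched lines by their measured vitamers. For controls, require wild-type metabolites and no transgene transcript.

Evidence for native repression is indirect and limited to plate-grown seedlings. You can check it by amplifying an untranslated region found only in the native transcript.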